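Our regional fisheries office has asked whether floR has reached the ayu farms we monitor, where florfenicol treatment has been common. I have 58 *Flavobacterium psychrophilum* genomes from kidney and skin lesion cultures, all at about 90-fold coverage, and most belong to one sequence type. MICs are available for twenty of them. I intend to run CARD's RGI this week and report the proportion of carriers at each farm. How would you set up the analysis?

The standard route is to count floR in RGI's default output, but that counts only Perfect and Strict hits. CARD's bitscore cutoff can exclude a full-length variant that is 99% identical to the reference. Your closely related isolates may share one variant, so every carrier could vanish together. I would proceed as follows.

1. Add `--include_loose` to `rgi main` so that hits below the cutoff appear.
2. Regardless of category, shortlist protein homolog hits with identity of at least 80%, length within 80–120% of the reference, and a nearly complete alignment.
3. Plot the identities to check that these provisional limits fall in a gap, and review borderline hits and narrow bitscore failures.
4. Screen all 58 with ResFinder too, accepting imperfect matches. Call an intact floR present when the tools agree, and align it yourself when they differ.
5. Compare the calls with your twenty MICs, since gene and phenotype need not agree.

Report negative farms as "not detected", with versions and thresholds. How often floR gets missed is uncertain, so include a known variant carrier if you can.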